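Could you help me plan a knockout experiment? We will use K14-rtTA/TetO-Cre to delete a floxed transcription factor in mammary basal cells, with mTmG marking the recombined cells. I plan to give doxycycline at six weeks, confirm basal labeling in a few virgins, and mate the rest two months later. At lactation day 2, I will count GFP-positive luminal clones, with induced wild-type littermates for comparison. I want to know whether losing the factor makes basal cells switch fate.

Add two groups before you breed: floxed and wild-type females that carry all three transgenes but never receive doxycycline. This system produces small GFP-positive luminal clones in lactating glands without induction, even when labeling in induced virgins is strictly basal. Your two-month wait will not prevent that. Nor is the wild-type comparison sufficient, since uninduced recombination might also delete your gene in luminal cells and alter their growth.

Take several mice in each of the four groups to day 2 of their first lactation. Count luminal clones per amount of epithelium, and record whether each has labeled basal neighbors. Their absence favors recombination within the luminal lineage.

With mice as replicates, compare induced and never-induced rates within each genotype. Subtracting the never-induced mean is a reasonable first attempt at a correction. If the rates are similar, describe the clones as most plausibly leak. If induced knockouts show a clear excess, larger than any in wild types, check that the pulse labels no luminal cells in that genotype. Claim a fate switch only once independent tracing agrees.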